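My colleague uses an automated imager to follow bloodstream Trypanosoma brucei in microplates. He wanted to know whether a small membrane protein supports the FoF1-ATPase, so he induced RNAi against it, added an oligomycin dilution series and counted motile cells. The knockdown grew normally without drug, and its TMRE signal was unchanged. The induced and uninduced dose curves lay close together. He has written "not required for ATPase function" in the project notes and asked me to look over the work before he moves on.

The conclusion is premature, and the main thing to change is the inhibitor. Bloodstream cells have so much spare ATPase capacity that growth and TMRE can stay normal after most of a subunit is gone. Even a strong knockdown may only halve the oligomycin EC50, so a milder defect can vanish into counting noise.

He should titrate carboxyatractyloside, which blocks the ADP/ATP carrier that delivers the enzyme's substrate. Strong depletion can lower its EC50 tenfold or more. Cells with few complexes may tolerate a restricted ATP supply badly, and carrier levels may also fall, but neither explanation is proven. I suggest the following repeat.

1. Pilot both drugs on parental cells and a viable OSCP knockdown, with and without inducer. The supporting evidence is thin, so verify on this imager which drug gives the larger shift relative to replicate scatter.
2. Check solubility and cost. Intact cells can need millimolar carboxyatractyloside, although 1 µM suffices after permeabilization.
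3. Induce for about four days, adjusting by immunoblots and growth curves. The cells must still be dividing.
4. Plate induced and uninduced cells together, each with its own drug-free wells. Use nine or ten threefold-spaced doses, with the highest set by the pilot.
5. Fit the normalized counts and calculate EC50(uninduced)/EC50(induced), checking the pilot against resazurin. If uninduced cells never reach half inhibition, report the top dose divided by the induced EC50 as a lower bound.
6. Set the hit threshold from the spread of parental log ratios.
7. Follow a hit with blue native immunoblots for lost monomers and dimers and accumulated free F1. Blot for the carrier too, and measure ATP-driven polarization with safranin O in permeabilized cells.

The last step is needed because a defect in the carrier or in ATP supply could also sensitize the cells. Until the repeat is done, his notes should say that the question is unresolved.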